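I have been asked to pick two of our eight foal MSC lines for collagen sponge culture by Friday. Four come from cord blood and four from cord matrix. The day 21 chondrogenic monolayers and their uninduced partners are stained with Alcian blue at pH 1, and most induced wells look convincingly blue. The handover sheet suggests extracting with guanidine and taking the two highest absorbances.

The guanidine has to wait, because it would erase the location of the dye. Poor cartilage formers can turn just as blue as good ones by staining intracellularly. Absorbance would reward that, even after correction for cell number.

I'll code the wells and take matched brightfield and phase images at 10× and 20×. Each field gets called unstained, intracellular, extracellular or mixed. Blue cell bodies with clear gaps earn nothing. Blue running between and beyond cells counts as matrix. Dark clumps stay unresolved unless I see matrix at their edges.

For each line, I'll subtract the fraction of control fields with matrix from the induced fraction, and require a reproducible excess. The best two go forward, with cord blood preferred if scores fall within replicate scatter. A cord matrix line with real deposits remains eligible.

This score is unvalidated, particularly for ranking within one source. I'll therefore check the sponges at day 28 for safranin O, collagens II and I, and mineral, including one rejected line if there is room.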